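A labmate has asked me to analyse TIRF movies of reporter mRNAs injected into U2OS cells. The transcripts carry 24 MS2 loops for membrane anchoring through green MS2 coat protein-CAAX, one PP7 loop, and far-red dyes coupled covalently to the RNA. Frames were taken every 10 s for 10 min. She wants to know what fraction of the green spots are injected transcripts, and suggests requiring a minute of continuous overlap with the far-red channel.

I need to decide whether a full minute is a fair demand. It would be unfair if the far-red signal came from coat protein on that single PP7 loop. In cells such a protein stays for seconds and is then replaced, so I would have to score brief visits over several minutes. Here the far-red dyes are bonded to the transcript itself. They cannot exchange, and the PP7 loop plays no part in the readout. Sustained overlap is what a real transcript should show, so I will use her rule.

I will register the channels, track the green spots, and keep tracks covering at least seven consecutive frames, which span one minute. A track is positive if a far-red spot moves with it throughout that span. I will divide positives by eligible tracks in each cell and estimate chance matches from uninjected cells and a shifted channel.

Bleaching or unlabelled transcripts could lower the count, so I will use the early frames and check the labelling efficiency. The 10 s interval can stay.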